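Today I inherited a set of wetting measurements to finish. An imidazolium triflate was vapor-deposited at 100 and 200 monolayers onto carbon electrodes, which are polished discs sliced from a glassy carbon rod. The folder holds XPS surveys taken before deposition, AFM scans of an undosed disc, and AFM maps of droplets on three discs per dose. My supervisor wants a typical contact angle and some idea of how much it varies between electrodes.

Do I have any reason to doubt what lies under these droplets? I would if the carbon were a thin evaporated layer on something like indium tin oxide. A triflate can open that kind of layer at doses like these, and a spectrum taken beforehand would tell me nothing about whether it had held. But these discs were cut from a rod. They are solid, strongly bonded carbon, with no film to peel away and no second material below. I can get on with the normal measurement.

I'll flatten the maps with the droplets masked out, skip any that have merged or lie in polishing scratches, and fit spherical caps to the rest. With cap height H and footprint radius r, the angle is 2 arctan(H/r). I'll average within each disc first, then give the mean and standard deviation across discs, keeping the doses separate. The undosed scans will supply a roughness value to go alongside, since polish affects wetting. The table can be labeled as contact angles on polished glassy carbon.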